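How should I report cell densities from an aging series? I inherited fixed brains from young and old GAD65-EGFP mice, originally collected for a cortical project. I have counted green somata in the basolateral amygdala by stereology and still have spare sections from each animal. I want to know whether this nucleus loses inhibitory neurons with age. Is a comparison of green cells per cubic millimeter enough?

No, because that density probably includes many excitatory cells. This line is selective for interneurons in cortex, but around one in three green basolateral amygdala cells seems to be a principal neuron. The figure is provisional, so don't simply subtract it.

Stain your spare sections for CaMKII alongside interneuron markers, ideally confirming with Slc17a7 and Gad1 in situ hybridization. At each age, divide CaMKII-positive green cells by all green cells examined. Then recount, keeping confirmed interneurons, principal neurons and unresolved cells apart. Otherwise, reduced labeling of principal neurons could look like interneuron loss.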